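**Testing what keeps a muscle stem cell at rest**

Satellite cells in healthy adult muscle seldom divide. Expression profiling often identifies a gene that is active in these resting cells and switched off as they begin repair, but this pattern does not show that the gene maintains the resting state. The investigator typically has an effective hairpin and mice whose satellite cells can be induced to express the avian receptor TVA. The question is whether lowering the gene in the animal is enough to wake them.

Induce TVA, wait three days, and inject concentrated RCAS encoding the hairpin and mCherry by tail vein daily for three days. Despite favoring dividing cells, the vector can reach enough satellite cells without injury, which would itself end quiescence. Three weeks later, labeled single cells in scrambled controls should be over 95% Pax7+ and under 5% MyoD+. More MyoD, with more labeled fibers per labeled single cell, indicates activation within the labeled population. Support is thin and varies between laboratories, so first measure what fraction of Pax7+ cells you can label.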